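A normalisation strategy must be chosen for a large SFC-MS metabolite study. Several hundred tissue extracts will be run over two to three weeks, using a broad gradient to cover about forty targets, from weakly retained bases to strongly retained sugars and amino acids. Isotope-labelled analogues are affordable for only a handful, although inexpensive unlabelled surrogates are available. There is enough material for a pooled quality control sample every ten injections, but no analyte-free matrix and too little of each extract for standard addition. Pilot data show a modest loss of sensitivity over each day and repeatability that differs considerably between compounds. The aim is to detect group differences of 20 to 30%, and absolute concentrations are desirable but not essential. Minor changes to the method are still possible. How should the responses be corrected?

I would correct each compound against its own response in the pooled QCs, and add internal standard normalisation only where it demonstrably improves precision. Ionisation conditions change greatly across an SFC gradient, so a poorly matched standard can add noise.

First reduce the random scatter, which drift correction cannot remove. If early peaks are worst, the spray may be pulsing in the CO2-rich mobile phase, even with make-up flow and stable retention times. Try starting a few points below the modifier level your first target needs (about 10% if it needs 14%). The benefit depends on the system, so compare area RSDs from six QC injections at each start, and check that the weakly retained bases stay resolved and clear of the solvent front. If they need a low start, keep it and try more make-up flow. Schedule transitions to give 12 to 15 points per peak.

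Prepare one pool and freeze single-use aliquots at −80 °C. Begin each day with five to ten conditioning injections, then run a QC every ten injections and at both ends. Balance groups across days and randomise extraction and injection order. For each compound, fit the daily QC trend with a line or gentle LOESS curve, divide by it, and rescale to the overall QC median. Then normalise to tissue mass.

Spend the labelled standards on the most important or least repeatable targets, spread across the gradient, and add them before extraction along with several unlabelled surrogates absent from the tissue. Choose surrogates that elute among the targets, since an erratic early one passes its noise to everything divided by it. In a pilot, compare QC correction alone with each plausible ratio followed by QC correction. Judge them on independently extracted replicates excluded from the fit, and fix each choice before comparing groups.

Aim for RSDs below 10 to 15%. With 30% total variation, including biology, a 25% difference needs roughly 30 samples per group for 80% power, before multiple testing correction. Compounds remaining above 20% need duplicate injections, their own label or exploratory status.

Pooled QCs cannot correct suppression that differs between groups, so compare spike responses in a pool from each group, and run a dilution series to confirm proportional response. If suppression differs, dilute further or use a matched label.

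Report relative abundances for most targets. For approximate concentrations, perform standard addition on the pool alone and use it as the calibrator.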